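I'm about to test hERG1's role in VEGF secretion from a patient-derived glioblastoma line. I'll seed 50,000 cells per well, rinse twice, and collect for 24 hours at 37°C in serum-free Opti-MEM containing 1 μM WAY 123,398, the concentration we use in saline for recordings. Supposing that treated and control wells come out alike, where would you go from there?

I'd start with the fact that your dose was validated in one setting and will be trusted in a second. When the surrounding liquid changes, an unchanged concentration can do far less, and a treatment that fails looks like a hypothesis that fails.

Your drug and medium have this problem. Much of the block at 1 μM disappears after only 15 minutes in warm Opti-MEM, with no serum present. Protein binding and degradation are candidates, but neither is proven. Matching wells would therefore be inconclusive, and moving on to another channel could cost you a real finding.

Your next experiment should measure how well the incubated medium blocks. Set up doses from 1 to 40 μM, sample after 15 minutes in medium and after 24 hours with cells, and apply them to voltage-clamped hERG1 cells beside fresh saline dilutions and drug-free medium. Expect 40 μM to stay effective, but verify it with your cultures. Repeat the secretion assay across that range, normalizing to cell counts and including a line with related EAG channels but no hERG1, which should not respond. If VEGF falls in step with measured block, that supports a role. If it stays level despite strong block at 24 hours, you have a meaningful negative.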